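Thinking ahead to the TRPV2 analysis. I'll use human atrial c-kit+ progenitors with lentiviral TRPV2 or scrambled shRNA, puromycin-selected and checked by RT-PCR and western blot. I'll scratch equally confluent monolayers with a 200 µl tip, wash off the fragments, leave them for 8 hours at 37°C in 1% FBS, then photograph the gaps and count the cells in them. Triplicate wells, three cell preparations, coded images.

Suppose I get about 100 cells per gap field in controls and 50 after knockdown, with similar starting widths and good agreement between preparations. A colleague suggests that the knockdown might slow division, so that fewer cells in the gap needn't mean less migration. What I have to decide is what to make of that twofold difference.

I can see why division comes up: a cell in the gap could have crawled there or been born there, and TRPV2 knockdown could plausibly slow the cell cycle. So I want to work out how many cells division could add in eight hours.

As a rough, generous estimate, I'll give the controls a 24-hour doubling time and suppose that knockdown stops division entirely. Controls would then multiply by about 1.26 during the assay. Even if every migrating cell entered the gap at the very start, 100 counted cells would represent about 79 migrants, still well above 50. To explain the whole twofold difference, controls would have to double every eight hours while the knockdown cells did not divide at all. That isn't credible for primary human atrial cells, particularly coming from a confluent monolayer into 1% FBS. With slower cycling, gradual entry and only partial inhibition, I'd expect division to contribute a few percent to perhaps ten percent.

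I also wonder whether slower growth beforehand, or toxicity from transduction, could leave fewer healthy cells at the wound edge. But the monolayers start equally confluent, the widths are similar, and the scrambled controls go through the same infection and selection. Halving the count this way would take a large density difference or cell loss, which should be obvious in the photographs.

I would read the result as reduced migration: TRPV2 knockdown roughly halves the number of cells entering the gap over eight hours. My colleague could be right that it also slows division, but that could account for only a small part of this difference, and I wouldn't need a mitotic blocker to draw the conclusion.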